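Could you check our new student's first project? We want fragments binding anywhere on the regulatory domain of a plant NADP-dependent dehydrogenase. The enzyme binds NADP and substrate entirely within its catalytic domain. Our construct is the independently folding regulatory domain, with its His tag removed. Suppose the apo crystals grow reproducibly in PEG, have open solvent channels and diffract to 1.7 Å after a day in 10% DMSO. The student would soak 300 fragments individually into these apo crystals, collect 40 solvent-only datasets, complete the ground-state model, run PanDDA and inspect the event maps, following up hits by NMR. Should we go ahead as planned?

The plan depends on these apo crystals presenting the sites you care about in a form that fragments can reach. The strongest objection for a dehydrogenase would be that a pocket only forms once NADP binds, or that the cofactor supplies part of its surface, so an apo screen would miss it. Here, though, NADP and substrate bind entirely within the catalytic domain, and your target folds independently. Neither is a missing part of your construct. A pocket spanning the two domains would be absent, but you want binders anywhere on the regulatory domain, so the project does not depend on one.

The crystals themselves could defeat a soak by excluding fragments or losing order. Open channels and 1.7 Å diffraction after a day in 10% DMSO address both concerns, and PEG is generally a favourable medium for soaking. Packing will hide some surface and individual compounds may damage crystals, but that should cost only some hits, and reproducible growth makes failed soaks easy to repeat. With the His tag removed, it cannot occupy a pocket or create an artificial metal site.

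In the analysis, DMSO, shifting waters or unmodelled alternative conformations could be mistaken for weak binding. Forty solvent-only datasets should give PanDDA an adequate baseline for a reproducible crystal form, and the many soaks without a bound fragment can supplement them. Completing the ground-state model before inspecting events further limits that confusion. A real event could still reflect a pocket made by neighbouring molecules in the lattice, but your NMR follow-up tests whether binding persists in solution. Finally, 300 fragments is a modest library, though a reasonable one for finding starting points with such a sensitive method.

I see no remaining risk that warrants extra work for the student. Go ahead as planned.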